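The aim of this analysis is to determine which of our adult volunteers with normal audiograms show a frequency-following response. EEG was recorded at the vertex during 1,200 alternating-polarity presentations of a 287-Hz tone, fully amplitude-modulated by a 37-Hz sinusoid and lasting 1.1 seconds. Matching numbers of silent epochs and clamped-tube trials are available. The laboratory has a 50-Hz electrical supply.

The response arises from phase locking to any component of the stimulus, which contains 250, 287 and 324 Hz. Some healthy listeners show a detectable sideband without a detectable carrier, so scoring 287 Hz alone risks undercounting them.

We will therefore prespecify 287 and 324 Hz as targets, omitting 250 Hz as a mains harmonic. The 37-Hz envelope response will be analyzed separately.

We will subtract the two polarity averages and transform an unpadded one-second window. Each target's power will be divided by the mean of 30 surrounding bins, excluding mains harmonics and other response frequencies. A volunteer qualifies if either ratio exceeds 3.93, the F(2, 60) criterion at 0.05/2. The complete rule will also be run on silence to estimate false positives, and on clamped trials to check leakage.

We will report the passing frequencies. If neither passes, we will review noise and trial counts and report "not detected," without inferring impairment. Evidence on how often the sideband changes a verdict is thin, so we will tabulate sideband-only cases.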